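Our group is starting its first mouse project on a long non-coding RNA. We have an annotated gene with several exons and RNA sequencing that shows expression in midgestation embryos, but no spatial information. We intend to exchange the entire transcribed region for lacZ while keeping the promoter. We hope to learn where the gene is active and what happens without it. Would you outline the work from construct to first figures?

A lacZ pattern shows the activity of an altered locus, which may differ from that of the original gene even when the promoter survives. At Hotair, a near-complete replacement from exon 1 yields the knockout phenotype without reporting expression, whereas one from exon 2 follows the RNA. Elements in the first exon or intron may be responsible, but that remains untested. Plan for the possibility that your two goals need different mice.

Begin with the insertion point. For the expression map, I would leave exon 1 and the first intron intact and replace from exon 2 onward. I would also choose that design if an adjacent gene might share the promoter. Your full deletion gives more confidence in a null, because a retained piece of RNA could still act. To get both answers, make both alleles and compare their phenotypes. In each, lacZ needs its own start codon and Kozak consensus.

If you can borrow a line, establish its breakpoints before predicting anything, and find out exactly which allele produced each published picture. A match to a failed reporter predicts little or no staining. A design without a record remains unvalidated, however clean the targeting or convincing the phenotype.

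Hold off on figures and scoring sheets until you have stained about five heterozygous embryos near day 12.5 for up to 24 hours. Process wild-type littermates and an established lacZ line with them, and be ready to record no specific staining.

Then examine the endogenous RNA in wild types of the same stage. Matching patterns support the reporter. If RNA is present and the positive control works but heterozygotes are blank, suspect the allele. Take the map from in situ hybridization or the exon 2 line, and phenotype the full deletion. If RNA is also absent, explore other ages or inducing conditions.

Direct evidence of failure comes from a single gene, and many exon 1 replacements stain well. Should yours agree with the RNA, it needs no rebuilding.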